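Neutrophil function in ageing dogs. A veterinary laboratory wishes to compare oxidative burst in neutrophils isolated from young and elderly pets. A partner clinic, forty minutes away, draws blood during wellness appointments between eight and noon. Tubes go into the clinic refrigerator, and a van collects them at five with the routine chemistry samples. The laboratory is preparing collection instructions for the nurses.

The instructions must set a deadline, because refrigerated neutrophils still undergo apoptosis and lose burst activity. The evening van would deliver cells up to ten hours old. Group the appointments, mix the age groups, and book a dedicated courier so that isolation begins within three hours of the first draw. Allowing forty minutes for travel and fifty for handling and delays leaves ninety for sampling.

Three hours is provisional, being borrowed from limited work in cattle. Confirm it in dogs by comparing burst and annexin V/propidium iodide viability in paired fresh and held tubes.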